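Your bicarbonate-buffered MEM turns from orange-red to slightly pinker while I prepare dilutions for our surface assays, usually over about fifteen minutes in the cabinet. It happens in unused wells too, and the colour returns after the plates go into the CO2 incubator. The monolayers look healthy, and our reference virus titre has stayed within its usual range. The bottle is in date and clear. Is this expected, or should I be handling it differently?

Yes, that's expected, and nothing you describe suggests a problem. Bicarbonate-buffered MEM loses CO2 in room air, so the pH rises and the phenol red turns pinker. Back in the incubator, it takes up CO2 and the colour returns. Seeing it in unused wells fits that explanation, and your healthy monolayers and steady reference titre indicate that fifteen minutes is doing no measurable harm.

I'd keep your current method, with a few easy habits:

- Pour off only what you need for the session and keep the stock bottle tightly capped. A mostly empty bottle goes pink sooner because CO2 escapes into the headspace.
- Keep lids on between additions and bring out one or two plates at a time. Small volumes in wells and shallow reservoirs shift fastest.
- Prepare dilutions before taking the cell plates out of the incubator, using capped tubes where practical.
- Give treated and control samples similar time in the cabinet, so that any drift affects both equally.

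If sessions stretch beyond about half an hour, or you start working with a particularly pH-sensitive virus, adding 10 to 25 mM HEPES to the diluent will slow the drift. Compare the reference titre with and without it before switching, and store it in the dark, because HEPES-containing medium can generate peroxide in light. For long periods entirely outside CO2, MEM with Hanks' salts or Leibovitz's L-15 is a better fit, though neither suits a standard 5% CO2 incubator.

The same drift can go further in a droplet left on a test surface for hours, so if MEM is also your inoculum medium, keep an eye on recovery from the untreated controls.

It would be worth investigating if the medium stayed purple after an hour or two in the incubator (check the CO2 supply first), or turned yellow or cloudy in unused wells, which suggests contamination. Otherwise, carry on with this bottle.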